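You might think that a protein giving little proximity signal with ribosomes seldom visits them. But suppose the ribosomes were first stalled with a long, heavy drug treatment, meant to preserve their contacts. That can reduce the signal, probably because the cells respond by shutting down the start of translation.

Now take cotton seedlings, which receive reporter genes from Agrobacterium. Some bacterial strains give far more signal than others, for unknown reasons, and those also switch on more wound-responsive transcription. Part of a promoter's apparent activity may therefore be a reply to infection. In both cases, preparing living material alters the state being measured.

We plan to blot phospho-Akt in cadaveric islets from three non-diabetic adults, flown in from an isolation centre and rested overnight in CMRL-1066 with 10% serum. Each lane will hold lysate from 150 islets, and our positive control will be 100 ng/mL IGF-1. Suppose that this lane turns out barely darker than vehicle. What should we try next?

Isolation, transport and culture stand where the stalling drug and the bacteria stood. They may leave a response that lowers our signal, so we could waste scarce islets on ever higher doses, or declare the donors abnormal. There is a difference, though. Those experimenters can choose a gentler treatment, whereas ours is largely over before the box arrives. We have to counter its effect.

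What that takes is particular to islets. Even from non-diabetic donors, they can be resistant to insulin and IGF-1, partly because chronically active mTOR/S6K1 inhibits the IRS proteins below the receptor. Handling is only a possible trigger, and other labs' results are mixed, so check your own preparations.

Keep the IGF-1 dose and add MSDC-0160, which lowers mTOR activity, at 10, 20 or 50 µM for a joint 90-minute incubation. Run vehicle and each agent alone alongside. Look for phospho-S6 to fall, and adopt the lowest dose that lifts both Thr308 and Ser473, per total Akt, above vehicle and IGF-1 alone.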